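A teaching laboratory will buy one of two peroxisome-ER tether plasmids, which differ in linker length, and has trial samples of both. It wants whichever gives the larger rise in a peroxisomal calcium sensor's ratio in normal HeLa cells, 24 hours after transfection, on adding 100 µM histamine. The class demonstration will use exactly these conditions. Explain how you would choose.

A good answer notes that the cells already possess what is being added, which tends to mute an addition's apparent importance. Native ACBD5 contacts probably hide differences between tethers, and linkers can also affect targeting and peroxisome position. These effects would matter to a claim about spacing or about replacing lost contacts.

The laboratory, however, wants only the larger signal in the cells it will actually use. Any masking or repositioning will also occur in class, so it belongs in the measurement.

Transfect normal cells with each plasmid side by side on several independent occasions. Measure peak minus baseline under the class conditions, and choose the larger average rise. If they tie, either will serve.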